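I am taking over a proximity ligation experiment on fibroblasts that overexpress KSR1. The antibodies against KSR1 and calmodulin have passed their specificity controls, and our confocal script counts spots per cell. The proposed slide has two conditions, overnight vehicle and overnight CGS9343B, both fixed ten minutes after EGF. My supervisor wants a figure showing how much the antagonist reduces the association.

Two conditions will not answer this, because the vehicle cells may have little complex left by ten minutes. EGF rapidly drives calmodulin off KSR1, and CGS9343B can stop that departure while leaving resting association intact. I could count more spots with the antagonist and wrongly decide that it promotes binding.

I will first fix drug-free wells at 0, 1, 5 and 10 minutes after EGF. At a time when the change has finished, I will compare resting and stimulated wells under both treatments, in three independent experiments.

My measure, R, will be spots per cell divided by KSR1 staining, with resting vehicle set to 1. After background correction, stimulated R minus resting R should approach −1 for complete release and 0 if release is prevented.

I also need viability, protein abundance and receptor phosphorylation controls. Spots only report proximity, so I will confirm by immunoprecipitation in 1 mM calcium, where the difference can survive lysis. Support for this pattern is narrow, and generalizing would require an unrelated antagonist and normal KSR1 expression.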